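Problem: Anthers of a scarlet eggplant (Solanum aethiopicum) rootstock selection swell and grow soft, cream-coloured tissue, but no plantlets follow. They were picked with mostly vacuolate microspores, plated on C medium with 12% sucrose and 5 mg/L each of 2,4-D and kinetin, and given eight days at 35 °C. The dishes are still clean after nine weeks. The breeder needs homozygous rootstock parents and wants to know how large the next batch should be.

Test another induction medium before enlarging the batch. Correctly staged anthers can form callus on one medium and embryos on another, so repetition will probably just add callus. Prepare 2.2 g/L MS with vitamins, 15 g/L sucrose, 2 mg/L zeatin riboside and 7 g/L Gelrite, without auxin. Plate three replicates of 15 anthers on this and on C medium, keeping your heat treatment. Count embryos and callus separately at one and two months. The recipe rests on limited evidence from common eggplant, so scale up only if your rootstock gives embryos.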